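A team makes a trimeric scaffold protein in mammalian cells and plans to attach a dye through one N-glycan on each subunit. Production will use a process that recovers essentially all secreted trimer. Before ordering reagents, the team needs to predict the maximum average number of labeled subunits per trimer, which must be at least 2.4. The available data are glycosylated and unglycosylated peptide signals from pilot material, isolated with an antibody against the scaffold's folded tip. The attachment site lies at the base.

Let p be the site's occupancy across all secreted trimer. With three subunits, the average number available for labeling is N = 3p, so the target requires p ≥ 0.80.

The spectrometer gives a glycosylated signal G and an unglycosylated signal U. Assuming comparable responses, G/(G + U) is the occupancy of whatever was digested. For the pilot material, that is b, the occupancy of antibody-bound trimers.

Suppose the antibody captures a fraction f of trimers and leaves the rest with occupancy u. Counting occupied sites in both pools gives

p = f × b + (1 − f) × u.

Using the pilot value therefore overstates N by

3(b − p) = 3(1 − f)(b − u).

This error vanishes only if capture is complete or the pools have equal occupancy. Distance from the epitope guarantees neither. A missing glycan at the base might accompany a folding defect that weakens binding at the tip, although that mechanism is unproven.

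The excess b − p can reach about 0.2 or more. If b were 0.9 and p were 0.7, the team would predict 2.7 labeled subunits when only 2.1 were possible, and would wrongly proceed. Since b alone cannot determine p, the team must measure p.

1. Make tagged scaffold in two or more independent productions, dividing each between tag capture and antibody capture.
2. Pass the tag eluate through size exclusion to discard monomers and dimers. Confirm trimer size on a native gel, without taking this as proof of folding.
3. Obtain G/(G + U) identically for both routes, and compare their difference at the attachment site with the spread between productions.
4. Use the tag-derived value in N = 3p, and state the route alongside the prediction.
5. As a check, estimate f, measure u in trimers from the antibody flow-through, and test the balance above.

The figure of 0.2 rests on thin evidence and cannot serve as a correction. An antibody obstructed by a glycan could even reverse the sign.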